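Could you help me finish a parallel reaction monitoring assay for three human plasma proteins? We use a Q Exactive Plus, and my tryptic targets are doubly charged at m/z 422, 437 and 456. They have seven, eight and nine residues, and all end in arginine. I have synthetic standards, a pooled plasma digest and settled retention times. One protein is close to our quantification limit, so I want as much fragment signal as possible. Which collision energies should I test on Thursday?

The customary plan is to bracket a normalized collision energy (NCE) of 27, but that would probably put your whole search too high. For doubly charged ions, direct collision energy (CE) is approximately NCE × (m/z ÷ 500) × 0.9, which gives 21 at m/z 437. Peptides like yours usually do best at CE 10-12, about half that, so even dropping a few units overshoots. The likely reason is that a mobile proton makes short peptides cleave easily, and extra energy mostly destroys useful fragments.

Here is what I would do on Thursday.

1. Enter the energy as direct CE and inject your standards at 10, the lowest value the instrument accepts. Add 2 per injection until signal clearly falls.
2. For each peptide, plot the peak areas of roughly the ten strongest fragments, separately and summed. Do not count on a rise before the fall. If 10 is best, report a maximum at the instrument limit, since the true optimum could be lower.
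3. If you want to explore NCE too, give it its own series, because the conversion is only approximate. Direct CE usually yields more signal.
4. Examine the fragments in your plasma digest, where the strongest may suffer interference. Pick a clean quantifier and choose the final CE from that ion's curve, leaving enough qualifier signal to check ion ratios.
5. Run the final settings and NCE 27 in triplicate to confirm the gain.

This starting range rests on few peptides and a single instrument, and an occasional short peptide prefers somewhat more energy, so let your own curves decide. Do not extend it to triply charged precursors. If you later add lysine-terminated or modified targets, for which it is untested, give them a broad series of their own.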